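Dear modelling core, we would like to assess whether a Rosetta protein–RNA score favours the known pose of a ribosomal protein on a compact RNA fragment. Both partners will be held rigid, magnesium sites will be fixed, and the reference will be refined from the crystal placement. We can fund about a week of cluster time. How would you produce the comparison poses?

Thank you for the details. Your reference enjoys an advantage unrelated to its score, because it needn't be found. Wherever challengers depend on lucky starting points, an incomplete search can be mistaken for a victory.

In protein–protein docking, 100,000 random starts can miss false funnels deeper than the native. We suspect the same for your RNA, whose alternative binding patches must also be discovered. If so, a defective score would appear sound. Refining top clusters or splitting the run in two could not exclude this.

We propose generating competitors by low-resolution replica exchange. We would pilot three temperatures, seeking mostly bound poses at the coldest, mostly free partners at the hottest and about 25% swap acceptance. Score cutoffs would need recalibrating for RNA. Four independent runs should show repeated binding and release and occupy the same regions. We would then refine the retained poses from the two cooler levels exactly like your reference. Any clearly deeper non-native basin fails the score, while a clearly lowest native after convergence earns a provisional pass.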